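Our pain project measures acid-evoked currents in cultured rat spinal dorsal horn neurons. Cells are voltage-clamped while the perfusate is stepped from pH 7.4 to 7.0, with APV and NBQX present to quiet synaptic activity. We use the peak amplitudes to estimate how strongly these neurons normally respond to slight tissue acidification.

These currents arise when protons open a fraction of the cell's acid-sensing channels, including ASIC1a. L-AP5, like glutamate, enhances ASIC1a opening, so racemic APV can exaggerate responses.

1. Put 50 µM pure D-AP5 in both solutions to avoid this.
2. Set pH within 0.02 of target afterward, since activation is steep.
3. Compare isomers and confirm that ASIC blockade abolishes the current, because evidence across preparations is thin.
4. Retain that ASIC control in any oxygen-glucose deprivation follow-up, where even clean blockers can elevate glutamate and worsen death.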